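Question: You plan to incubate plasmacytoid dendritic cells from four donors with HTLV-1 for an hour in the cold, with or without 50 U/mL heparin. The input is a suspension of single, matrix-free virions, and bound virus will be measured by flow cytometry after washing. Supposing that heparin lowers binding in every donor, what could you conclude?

Model answer: A long, charged competitor is not always a simple blocker. When virus is held in a surface matrix, it may be screened from competition while the polymer attaches that matrix to other cells. This is probably why heparin, on limited evidence, increases dendritic cell contacts and interferon with intact HTLV-1-infected cells, without noticeably affecting transmission.

Both screening and bridging of this kind require a matrix, and these virions have none. The ordinary interpretation therefore stands. Report that heparin inhibits attachment of free HTLV-1 to these cells, consistent with competition for binding to heparan sulfate.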